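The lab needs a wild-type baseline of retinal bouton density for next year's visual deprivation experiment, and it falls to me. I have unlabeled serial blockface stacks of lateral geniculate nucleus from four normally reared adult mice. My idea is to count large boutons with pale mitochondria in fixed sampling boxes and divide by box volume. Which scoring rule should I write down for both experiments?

Size and pallor could pad my baseline with interneuron dendritic terminals, whose volumes overlap retinal ones and whose mitochondria are sometimes pale. I'll therefore scroll through every pale or doubtful bouton, however small, and exclude any receiving a synapse. That requires parallel membranes and vesicles docked on the sending side in at least two consecutive sections. Boutons leaving the stack without visible input stay unresolved. Since results vary between labs, I'll tally how many exclusions our own tissue yields. Both experiments will use this rule and report putatively retinal density.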